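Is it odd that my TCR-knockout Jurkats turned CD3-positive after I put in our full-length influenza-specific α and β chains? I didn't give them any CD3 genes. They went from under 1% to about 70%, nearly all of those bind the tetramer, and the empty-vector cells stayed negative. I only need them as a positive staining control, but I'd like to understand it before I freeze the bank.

No, that's exactly what should happen. TCR-knockout Jurkats still make all their CD3 subunits, but the complex can't reach the surface without a TCR αβ pair, so the incomplete pieces are held inside the cell or degraded. Your two chains completed it, and the cells' own CD3 came to the surface with them.

Your controls agree. The empty-vector cells stayed negative, and tetramer binding by nearly all the CD3-positive cells shows that they carry the correctly paired influenza receptor. The remaining 30% most likely didn't receive or express both chains.

Go ahead and freeze the bank, assuming the construct is stably integrated. A 70% positive population is fine for a staining control, and the negative cells give you a handy internal reference. Freeze at early passage after a mycoplasma test, with some empty-vector cells alongside, then thaw one vial and restain it to record a baseline. The positive fraction can drift in long culture, so go back to a fresh vial if it falls. When you co-stain, add the tetramer before anti-CD3, since some CD3 antibodies interfere with its binding.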